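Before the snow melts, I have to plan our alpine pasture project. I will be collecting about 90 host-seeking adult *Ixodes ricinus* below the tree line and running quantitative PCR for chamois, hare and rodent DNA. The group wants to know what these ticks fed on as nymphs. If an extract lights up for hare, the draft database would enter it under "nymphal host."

That heading assumes too much. The hare could have fed the larva, since larval-host DNA is detectable in some laboratory-reared, membrane-fed adults of this species. Because results vary by lab, I need my own check.

I will feed larvae chicken blood and nymphs sheep blood, then assay the adults for both, with sheep-only adults as controls. Frequent sheep detections with no chicken would support the heading under those conditions. Unless I get that support, I am renaming the column "larval or nymphal meal, stage unresolved."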